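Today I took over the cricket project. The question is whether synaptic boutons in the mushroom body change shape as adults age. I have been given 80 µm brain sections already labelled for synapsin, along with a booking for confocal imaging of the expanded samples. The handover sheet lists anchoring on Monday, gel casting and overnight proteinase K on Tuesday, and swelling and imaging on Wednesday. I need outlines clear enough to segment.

Wednesday worries me. I will lose dye during casting and digestion, and then a 3.3-fold expansion will spread the rest through roughly 36 times the volume. More detector gain would amplify the noise too.

My instinct says that the protease leaves antibodies nothing to recognise, but that does not follow. Some epitopes may survive and become easier to reach, and pieces of the first primary may still capture secondary. Another full staining can brighten these gels considerably.

I will move the booking back at least four days. After digestion I will wash in PBS, give the primary again exactly as before, wash, and give the secondary at 1:250 for two days at 4 °C. Only after a further wash will I start the six 15-minute water changes.

I know of qualitative support in bees only, so I will first split one cricket brain among single staining, full restaining, secondary-only restaining and a control that never sees primary. I will compare background-subtracted means multiplied by E³, where E is each gel's expansion factor, at matched settings and depths.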